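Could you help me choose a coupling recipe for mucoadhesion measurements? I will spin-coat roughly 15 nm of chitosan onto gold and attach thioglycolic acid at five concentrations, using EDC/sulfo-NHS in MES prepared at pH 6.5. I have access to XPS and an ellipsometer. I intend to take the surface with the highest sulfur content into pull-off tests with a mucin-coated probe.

Your thiol will be only nanometres from gold, which can bind it without any grafting. With N-acetylcysteine on similar chitosan films on gold, high concentrations thin the coating and put sulfur on the metal. Thioglycolic acid may behave differently, so find its working range directly.

1. Follow the pH of each complete bath through the reaction, since the buffer's starting value may not survive adding the acid.
2. Add two controls, one in MES only and one with EDC/sulfo-NHS but no thiol. The second reveals added thickness that could disguise a loss.
3. Run ellipsometry on everything. Exclude films thinner than the MES control, even when their sulfur looks ordinary.
4. In XPS, exclude films showing metal-bound sulfur at 162 eV or distinctly more gold than intact, low-concentration films.
5. Quantify thiol at 164–165 eV, keeping it separate from buffer residue around 168 eV.

Use the film with the most thiol among those that pass for your pull-off tests, even if an excluded film has far more total sulfur.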